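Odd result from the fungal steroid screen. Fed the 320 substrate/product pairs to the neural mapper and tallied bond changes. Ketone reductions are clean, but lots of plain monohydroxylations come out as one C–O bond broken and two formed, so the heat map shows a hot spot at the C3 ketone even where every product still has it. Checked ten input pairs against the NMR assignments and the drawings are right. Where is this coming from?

Most likely the mapper is swapping oxygens, as RXNMapper can on unbalanced pairs. With no oxygen source among the reactants, it can assign the ketone oxygen to the new hydroxyl and treat the C3 oxygen as new, giving exactly one C–O bond broken and two formed. Check the oxygen map numbers in one affected pair.

- If they're swapped, remap by maximum common substructure in RDKit, matching elements and bond orders. A monohydroxylation should leave just one new oxygen, attached at the true site. If you prefer a neural mapper, try LocalMapper on your ten checked pairs first.
- If they're right, check that your tally compares bonds by map number, since atom indices can differ between structures.

Adding an oxygen donor to the reactants may help, but needs verifying. Keep the ketone reduction mappings, flag any monohydroxylation with a broken heavy-atom bond, and rebuild the heat map.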